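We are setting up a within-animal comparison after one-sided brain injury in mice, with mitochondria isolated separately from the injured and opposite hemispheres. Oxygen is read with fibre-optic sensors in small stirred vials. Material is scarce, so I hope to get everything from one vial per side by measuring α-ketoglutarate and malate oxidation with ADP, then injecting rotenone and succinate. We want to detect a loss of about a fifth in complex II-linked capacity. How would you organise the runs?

Give the succinate measurement a vial that contains glutamate, and move α-ketoglutarate to a different one. In brain mitochondria, earlier α-ketoglutarate can depress the succinate rate by some 40% or more despite rotenone, enough to hide the loss you are seeking. The likely inhibitor is oxaloacetate, which aspartate aminotransferase consumes when given glutamate and tends to form when given α-ketoglutarate. Pairing hemispheres will not cancel this, because the two sides need not be inhibited equally.

1. Use spare tissue to confirm by titration that the doses below are sufficient.
2. Suspend each side's mitochondria with 10 mM glutamate and 2 mM malate. Supply 2 mM ADP and 10 mM pyruvate, and take the complex I-linked slope.
3. Inject about 1.5 µM rotenone, followed by 10 mM succinate. Use the steady slope for your paired comparison.
4. Finish with atractyloside to measure succinate oxidation without phosphorylation.
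5. Run another aliquot from each side with α-ketoglutarate replacing glutamate. Its fractional suppression is 1 − K/G, where K and G are the succinate rates with α-ketoglutarate and glutamate. Check whether the injury effect differs between them. This matters because the evidence is slim and may not carry over to injured tissue.
6. Verify the finding in another glutamate run, giving succinate before rotenone.

If a preparation stretches to only one vial, choose glutamate. Any sample measured only with α-ketoglutarate should be reported under those conditions, without a conversion factor and with a warning about masking.

Examine the absolute slopes as well as respiratory control, since injury could lower both succinate rates in proportion. Call a loss selective only if complex I-linked respiration and a complex IV measurement are preserved while the complex I-linked to complex II-linked ratio rises. Assay succinate dehydrogenase directly before locating the fault there. Glutamate gives a deficit a fair chance to appear, although there may be none.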